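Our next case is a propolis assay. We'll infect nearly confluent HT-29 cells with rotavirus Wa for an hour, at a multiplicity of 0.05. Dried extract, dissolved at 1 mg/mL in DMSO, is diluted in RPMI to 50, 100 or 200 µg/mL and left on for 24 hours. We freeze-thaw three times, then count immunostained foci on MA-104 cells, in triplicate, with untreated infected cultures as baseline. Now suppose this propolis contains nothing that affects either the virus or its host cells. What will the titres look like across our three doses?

Even an inert extract brings its solvent with it, so the question is how much DMSO reaches the cells. From a 1 mg/mL stock, 50, 100 and 200 µg/mL are dilutions of 1 in 20, 1 in 10 and 1 in 5. Your cultures will therefore spend 24 hours in 5%, 10% and 20% DMSO, while the baseline has none.

Cells generally tolerate about 0.5% or less, so these levels are ten to forty times too high. At 5%, HT-29 cells are likely to be substantially stressed, at 10% many will die or detach, and at 20% few should survive. Rotavirus needs functioning cells to produce progeny, so its yield will suffer. Freeze-thawing cannot recover virus that was never made, and diluting the lysate for the MA-104 assay will not undo that loss.

Expect titres to fall with dose, probably noticeably at 50 µg/mL, steeply at 100, and to around residual inoculum or the detection limit at 200. The exact sizes need measuring, but the curve will resemble a dose-dependent antiviral effect even though the propolis does nothing. Make a stock of at least 40 mg/mL, if solubility allows, so that the top dose contains no more than 0.5% DMSO. Match that percentage in every well, including the infected baseline, and measure viability in parallel uninfected cultures.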